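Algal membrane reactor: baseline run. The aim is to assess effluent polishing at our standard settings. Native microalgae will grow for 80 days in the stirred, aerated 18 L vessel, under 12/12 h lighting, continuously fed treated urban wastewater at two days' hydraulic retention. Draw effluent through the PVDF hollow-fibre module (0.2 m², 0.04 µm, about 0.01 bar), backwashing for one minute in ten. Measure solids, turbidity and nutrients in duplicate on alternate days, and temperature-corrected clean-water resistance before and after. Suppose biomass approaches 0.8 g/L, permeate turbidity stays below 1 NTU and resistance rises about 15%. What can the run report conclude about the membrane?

An 18 L volume at two days' retention requires 9 L of permeate per day. Across 0.2 m², that is a net flux of about 1.9 L/m²/h, or a little over 2 L/m²/h while filtering, allowing for backwashing. At 0.01 bar, this implies a permeability of roughly 200 L/m²/h/bar, which is reasonable for a PVDF ultrafiltration module.

Could algae accumulating at the surface make filtration limited by mass transfer instead of pressure? Permeate flow would have to bring cells to the fibres faster than mixing removes them. For suspensions below 1 g/L, that generally takes fluxes of roughly tens of litres per square metre per hour. This run sits around an order of magnitude lower, with stirring, aeration and a backwash every ten minutes. Filtration should therefore remain pressure-controlled, and the measurements can be read at face value.

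The 0.04 µm pores are far smaller than algal cells, which measure a micrometre or more. Permeate below 1 NTU as biomass approaches 0.8 g/L is what an intact membrane retaining those cells should produce. Dissolved nitrate, ammonium and phosphate pass through such pores, so any removal of them should be credited to the reactor as a whole.

Because resistance is measured in clean water and corrected for temperature, its 15% rise reflects material remaining on or in the membrane. It corresponds to about a 13% loss of permeability after some 720 L of permeate, a modest change over 80 days.

The report can conclude that, at the standard settings, the membrane retained the biomass effectively, delivered consistently clear effluent and fouled only slightly. Routine backwashing was sufficient for the full run, which provides a sound baseline for later comparisons.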